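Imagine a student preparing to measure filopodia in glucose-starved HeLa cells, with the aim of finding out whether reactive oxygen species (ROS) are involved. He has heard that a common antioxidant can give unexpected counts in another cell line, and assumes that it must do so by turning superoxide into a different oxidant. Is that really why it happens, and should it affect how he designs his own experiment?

The effect is known in U2OS cells deprived of glucose and serum. There, 20 µM propyl gallate increases filopodia number, but not length, even though the response depends on H₂O₂.

The student's explanation is one of several candidates. Propyl gallate may imitate superoxide dismutase and turn extracellular superoxide into extra H₂O₂. It might instead yield H₂O₂ as it oxidizes in the medium, or sensitize starved cells. Catalase eliminates the increase, but because it also suppresses the starvation response itself, this cannot decide among them. A direct test of peroxide is useful under all three.

Since the enhancement has not been established in HeLa cells, he should prepare four groups: fed cells, and starved cells receiving vehicle, propyl gallate or catalase. The U2OS dose of catalase, 60 µg/mL, is a starting point. Number and length should be scored separately.

Should neither treatment inhibit, he must verify that the catalase blocks the effect of added H₂O₂ and then examine intracellular ROS. Should both inhibit, he can retain propyl gallate. Should catalase alone inhibit, he should use it in place of propyl gallate.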